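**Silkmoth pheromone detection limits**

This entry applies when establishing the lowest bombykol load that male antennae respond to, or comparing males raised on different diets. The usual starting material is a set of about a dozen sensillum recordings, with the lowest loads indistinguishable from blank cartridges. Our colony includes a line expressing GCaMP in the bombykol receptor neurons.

1. Keep the loads just below the spiking threshold. Spontaneous firing can hide a small response in a dozen cells, whereas their glomerulus collects that response from a far larger population on every puff.
2. Estimate the hidden rate increase, Δr, by extending the dose-response curve downward within the null's confidence interval. A nonsignificant result supplies only an upper bound.
3. Calculate d′ = Δr√N/σ, using the number of imaged axons, N, and the standard deviation of firing rate across trials, σ. A hundred axons offer at most a tenfold gain over one, which can be enough to survive indicator limitations and optical noise.
4. Outline the labeled terminals as a single region and average ΔF/F across puffs for each male. Small regions throw away the pooling.
5. Accept responses that beat the blank and increase with load. The benefit rests on limited fly evidence, and patchy expression or correlated firing can erase it.
6. Collect spike dose-response curves for every diet. If calcium disagrees, consider presynaptic inhibition, synapse number and calcium handling before reporting altered receptor sensitivity.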